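Ammonium sulfate and 8 M urea are used to precipitate and unfold newly made proteins so that mitochondria import them faster. For some proteins import falls instead, probably because helper factors from the original extract are removed. Comparing treated and untreated portions shows whether the treatment is doing harm.

Breaking open mildly heated yeast carries a similar risk. A protein seen in clusters under the microscope can be absent from the granule pellet, probably having detached during lysis, unless it is crosslinked first. Both preparations seem to discard something before measurement begins.

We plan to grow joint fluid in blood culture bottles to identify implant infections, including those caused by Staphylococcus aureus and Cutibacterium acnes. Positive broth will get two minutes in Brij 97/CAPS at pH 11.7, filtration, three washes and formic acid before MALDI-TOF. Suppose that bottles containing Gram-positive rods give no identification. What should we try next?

Here too an early treatment could remove what a later step needs. The buffer matches the urea or yeast lysis, and the stained rods match the visible clusters. Blaming a tough wall would invite harsher extraction of cells already gone. Crosslinking does not carry over as a remedy, since MALDI-TOF needs unaltered protein masses.

In blood cultures this preparation can lose C. acnes despite its thick wall, reportedly through lysis before filtering. Results vary across laboratories, and joint fluid needs its own check.

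1. Subculture untreated broth anaerobically and identify the colonies.
2. Split a suspension of the isolate equally between buffer and saline for two minutes, then filter both.
3. Compare spectra and count retained cells microscopically, since dead but intact cells can still be identified.
4. If only the buffer portion fails, change the lysis chemistry. Do not lengthen exposure.
5. Validate any replacement in seeded joint fluid bottles for each target species, whatever its wall type.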